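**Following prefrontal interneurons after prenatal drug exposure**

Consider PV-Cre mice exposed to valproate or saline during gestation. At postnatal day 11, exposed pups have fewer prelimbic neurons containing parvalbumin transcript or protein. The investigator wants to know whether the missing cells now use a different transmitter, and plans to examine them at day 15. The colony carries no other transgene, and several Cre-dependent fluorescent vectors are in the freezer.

A neuron can contain Cre protein after the gene driving it has become undetectable as both transcript and protein. Recently altered cells may therefore still activate a virus, and dismissing parvalbumin-negative labeling as leak can hide much of the treatment effect.

Establish access directly. In both groups at day 11, stain for Cre with parvalbumin protein and, in adjacent sections, with its transcript. Calculate for each pup:

Marker-negative fraction = Cre-positive cells lacking parvalbumin / all Cre-positive cells.

Expect a few percent in controls. A rise after valproate, with unchanged Cre-positive totals, supports injecting at that age. Use a herpes simplex vector, which labels in about three days, since AAV needs weeks to peak.

At collection, count every labeled neuron before scoring parvalbumin, GABA and VGLUT1. Assess leak in Cre-negative pups, and assess death by apoptosis staining and neuron counts.

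Retention has been examined in few animals, and its mechanism and duration are unknown. Cells that never activated the driver are out of reach, while those that have lost Cre require earlier injection or a permanent lineage label.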